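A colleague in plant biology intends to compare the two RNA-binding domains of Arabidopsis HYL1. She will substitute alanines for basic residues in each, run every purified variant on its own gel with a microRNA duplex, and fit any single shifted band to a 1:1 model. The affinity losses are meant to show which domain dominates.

Separate gels would obscure a mutant band running behind wild type's. With purified human TRBP, comparable mutants bind siRNA more weakly but form one slower band, whose complex grows with protein concentration. That behavior is unproven for HYL1, so she should check before assuming 1:1.

She should share one gel among the variants and, above all, size their complexes beside wild type. Starting conditions are Superdex 200, 150 mM NaCl, 300 nM duplex, and 330, 650 and 1,300 nM protein. She should rank domains only where stoichiometries match, and otherwise give apparent Kd with size.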